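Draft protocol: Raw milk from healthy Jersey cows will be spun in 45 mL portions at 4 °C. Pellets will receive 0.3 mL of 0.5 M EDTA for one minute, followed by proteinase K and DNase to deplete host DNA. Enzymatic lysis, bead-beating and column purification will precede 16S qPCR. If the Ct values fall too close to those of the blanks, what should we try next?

Comments: Before scaling up, notice that the draft compacts the sample first and tries to clear its unwanted bulk second. A reagent can be ample by calculation and still do little during brief contact with a packed solid. More starting material would only enlarge that solid.

Here the spin clots casein together with the bacteria. What survives the short treatment probably hampers proteinase K, although it is unresolved whether recovery or amplification suffers. Either way, Ct values run late, and sparse samples could be dismissed as background.

Try moving the EDTA ahead of centrifugation. The usual gain is 1.6–2 cycles, though it needs confirming in very sparse milk.

1. Split one milk into replicate aliquots, keeping half on the draft method.
2. To the others, add 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE per 45 mL.
3. Spin at 13,000 × g for 20 minutes at 4 °C. The pretreated pellets should have no clots.
4. Finish both sets identically, and compare each with its own blanks by 16S qPCR.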